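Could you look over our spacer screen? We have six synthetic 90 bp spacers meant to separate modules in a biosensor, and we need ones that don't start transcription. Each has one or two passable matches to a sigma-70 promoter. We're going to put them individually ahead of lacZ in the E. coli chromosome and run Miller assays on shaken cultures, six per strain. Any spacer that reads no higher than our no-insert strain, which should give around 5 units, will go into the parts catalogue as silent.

Passing every spacer that matches the no-insert strain assumes that both have the same background, and they may not. The empty reporter can read about double what a fragment gives once its promoter is disabled, leaving room for a working promoter to pass your screen however well six cultures agree. That gap has been shown for just one fragment, so measure each spacer's own baseline.

1. Mark every candidate −10 element pointing toward lacZ.
2. Change its conserved −11 adenine to thymine, preserving the 90 bp length and both junctions. Where there are two candidates, build both single mutants and the double.
3. Assay originals, mutants and the no-insert strain side by side in one host, with at least three independent cultures each.
4. Subtract the fully mutated spacer's mean from the original's mean.

Reject any spacer whose signal reproducibly falls on mutation, even if it never exceeds the empty reporter. Where nothing falls, record no activity detected from those elements and follow up by mapping start sites. Until a low-reading spacer has had this comparison, catalogue it as unresolved.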